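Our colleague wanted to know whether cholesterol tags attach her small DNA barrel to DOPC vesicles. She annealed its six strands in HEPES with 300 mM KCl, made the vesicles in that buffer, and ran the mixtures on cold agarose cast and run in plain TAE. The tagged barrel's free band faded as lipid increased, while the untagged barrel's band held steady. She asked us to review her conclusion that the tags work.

Magnesium can bridge DNA to zwitterionic lipids, depleting a free band without any anchoring. That matters when the sample, vesicles, gel or running buffer contains it. Hers contain only HEPES with KCl or plain TAE, so no buffer exchange is needed and her reading stands. She can report the bound fraction as 1 − I/I₀, using the free-band intensities with lipid (I) and without it (I₀). Reports of background adsorption differ among laboratories, so she should keep checking the untagged barrel at her highest lipid concentration.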